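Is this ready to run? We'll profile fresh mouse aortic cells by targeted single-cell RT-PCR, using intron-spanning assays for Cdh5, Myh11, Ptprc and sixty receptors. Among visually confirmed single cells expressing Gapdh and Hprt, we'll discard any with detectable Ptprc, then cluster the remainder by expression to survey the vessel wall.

Leftover genomic DNA shouldn't trouble you, since the assays span introns. You do have a zero-tolerance filter, and those can delete a real population, as mitochondrial cutoffs delete nuclei from dying tumor regions. That requires wanted cells to carry the forbidden signal. Aortic endothelial cells can all show weak Myh11, so banning it can erase them; selecting them takes comparison with muscle levels and independent genes from both lineages.

Your plan, however, rejects nothing for Myh11. Its only forbidden marker is the leukocyte gene Ptprc, which lacks that widespread background. Endothelium with a trace of Myh11 will reach the clustering along with the muscle. Run it as written, excluding on any Ptprc detection.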